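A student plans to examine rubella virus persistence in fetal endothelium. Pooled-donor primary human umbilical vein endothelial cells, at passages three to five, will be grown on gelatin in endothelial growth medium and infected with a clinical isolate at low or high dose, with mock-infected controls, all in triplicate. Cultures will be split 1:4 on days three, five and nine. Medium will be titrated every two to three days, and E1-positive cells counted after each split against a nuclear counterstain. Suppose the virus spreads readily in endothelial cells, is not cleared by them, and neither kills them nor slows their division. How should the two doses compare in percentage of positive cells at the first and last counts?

Let's follow the infected fraction. The high dose infects many cells immediately, while the low dose needs successive rounds of spread. Rubella replicates fairly slowly, taking roughly a day or two per round, so by day three the low dose has had little time to catch up.

Could splitting dilute the infection away? We discard three quarters of the cells each time, but we remove infected and uninfected cells alike. Since both divide equally fast and infected cells generally give infected daughters, the percentage carries through. Free virus is lost with the medium, but the remaining producers replenish it.

Could interferon from these primary cells protect the uninfected ones? It might slow spread or lower the plateau, but preserving a large gap would require it to stall the infection, and we have assumed ready spread. Nine days allows roughly four or more rounds.

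So at the first count, after the day-three split, we expect a clearly higher percentage of E1-positive cells at the high dose. At the last, after day nine, we expect the doses to have largely converged, with most cells positive in both. Mock cultures should remain negative, and continued infectious titres in the medium should confirm productive persistence.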